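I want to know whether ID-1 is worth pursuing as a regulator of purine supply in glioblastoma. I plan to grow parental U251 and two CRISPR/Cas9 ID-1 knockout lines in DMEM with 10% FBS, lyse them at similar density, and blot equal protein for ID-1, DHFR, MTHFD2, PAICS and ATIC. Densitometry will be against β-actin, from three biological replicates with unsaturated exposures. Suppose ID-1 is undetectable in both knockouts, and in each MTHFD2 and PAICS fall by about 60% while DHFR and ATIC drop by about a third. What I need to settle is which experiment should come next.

Your next step depends on whether those changes belong to ID-1 and whether they limit purine production. Cas9 could have edited another gene, but that edit would have to produce the same four-enzyme pattern in both lines. If they came from different guides, that is very unlikely. A shared guide or founder leaves more room, but the confirmed loss of a transcriptional regulator is still the simpler explanation. I wouldn't spend the next experiment hunting for off-target edits.

Slower growth deserves more thought, because these enzymes track proliferation and ID-1 loss can slow it. Similar density at lysis removes crowding as an explanation, although it doesn't match division rates. A 60% fall would probably require an obvious slowdown, which you can check alongside the next assay.

The largest gap is between abundance and supply. Enzymes often have spare capacity, so 40% of normal PAICS or MTHFD2 might sustain normal synthesis, and serum hypoxanthine allows some salvage. Your blots would justify pursuing ID-1, but cannot show that the cells are short of purines.

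I would next measure de novo purine synthesis by isotope tracing. Adapt parental cells and both knockouts to medium with dialysed FBS, supply amide-15N-glutamine for roughly 1, 3 and 6 hours, and measure labelling and pool sizes of IMP, AMP, GMP, ATP and GTP by LC-MS. Record doubling times and run parallel growth wells with and without hypoxanthine. Reduced synthesis, with depleted pools or growth improved by hypoxanthine, would support a real supply limitation and warrant ID-1 re-expression and mechanistic work. Synthesis that falls only in proportion to growth, with intact pools and no benefit from hypoxanthine, would suggest reduced demand. Unchanged synthesis would mean that the enzyme losses are buffered under these conditions.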